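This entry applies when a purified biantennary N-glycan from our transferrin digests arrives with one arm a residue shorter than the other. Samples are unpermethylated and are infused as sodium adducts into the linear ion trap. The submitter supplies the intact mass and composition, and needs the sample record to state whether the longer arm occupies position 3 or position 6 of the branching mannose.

1. Run a known isomer through the steps below, because the reference ratios rest on sparse evidence and may vary between instruments.
2. Remove the core GlcNAc residues and the shorter arm, isolating the C ion that retains the longer arm. This puts the branching mannose at the reducing end, where most ring cleavage occurs.
3. Log which cleavage came last, since this selects the reference.
4. Fragment the ion and measure losses of 60, 90 and 120 Da. For 1→6, expect 5 : 3.5±1 : 1±0.5 with the core removed last, or 4 : 6±1 : 1±0.5 with the 3-arm removed last. Using one reference for both creates a false 1→3 component.
5. Enter 1→3 only when 90 is at least fivefold above each other loss, because pure 1→6 material can also make it the tallest.
6. Repeat from the intact glycan in reverse order. Switching between the two patterns supports a longer 6-arm.
7. Flag a possible mixture if 90 exceeds its route's range without fivefold dominance. Never certify purity, as the tolerances can hide a minor isomer.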